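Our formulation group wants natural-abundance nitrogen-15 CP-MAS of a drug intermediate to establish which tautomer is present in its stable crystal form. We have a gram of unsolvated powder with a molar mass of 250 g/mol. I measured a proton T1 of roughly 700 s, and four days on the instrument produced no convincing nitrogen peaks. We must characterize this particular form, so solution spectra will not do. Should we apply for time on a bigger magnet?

Try shortening the wait between scans first. A higher field offers a modest gain, but you would still collect only about four scans an hour. Cross-polarization repeats at a rate set by proton relaxation, and vigorous dry grinding with a copper(II) salt can reduce that T1 to the order of a second with the crystal form intact. That would improve your sensitivity about twenty-five-fold.

Take a reference powder diffractogram, then put 300 mg of the intermediate and 2.6 mg of anhydrous CuCl2, or 1.6 mol%, in a ball mill. Run it without solvent for half an hour at 30 Hz. Check that a second diffractogram shows no new phase or amorphous background. Then measure proton recovery again, including some long delays, and use 1.3 times T1 as your recycle delay. If recovery is still slow, increase the milling or copper and recheck both structure and linewidths.

Success is not established across compounds, and nitrogen sites can bind copper. Before assigning the tautomer, confirm that the strong carbon-13 peaks match those of untreated powder.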